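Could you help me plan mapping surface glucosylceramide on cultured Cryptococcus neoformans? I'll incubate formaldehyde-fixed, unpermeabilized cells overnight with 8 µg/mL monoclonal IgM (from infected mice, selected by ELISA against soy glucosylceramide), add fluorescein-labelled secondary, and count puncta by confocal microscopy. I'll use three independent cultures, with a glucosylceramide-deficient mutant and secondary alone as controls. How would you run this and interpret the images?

Your interpretation depends first on what the IgM recognizes. Selection against soy glucosylceramide leaves open that it binds a ceramide or fatty acid feature shared with other lipids. To mislead you, though, those lipids would have to supply much of the surface signal. Their hydrophobic portions are largely buried, and a glucosylceramide synthase mutant still makes ceramides and inositol sphingolipids, so substantial cross-reactivity should leave it stained. Your mutant tests this directly.

The other consideration is how literally to take the puncta. IgM is large, so the capsule and wall may limit its access, and formaldehyde fixes lipids poorly, allowing some antibody-driven clustering. These effects matter if you want to count native lipid domains or measure total lipid, but much less for mapping accessible antigen. Glucosylceramide occurs in the cryptococcal wall as well as the membrane, so staining without permeabilization is reasonable.

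I would run it as planned. Grow and fix both strains in parallel, block, incubate overnight at 4°C, and use a μ-chain-specific secondary, avoiding detergents and alcohols throughout. Add calcofluor white to outline the wall, and collect whole-cell z-stacks at identical settings. Set one detection threshold from the controls, then record puncta per cell, the fraction of positive cells and position relative to buds for each culture. Peripheral puncta on wild-type cells, with both controls near background, can be read as antibody-accessible surface glucosylceramide, although confocal resolution will not reliably separate wall from plasma membrane.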